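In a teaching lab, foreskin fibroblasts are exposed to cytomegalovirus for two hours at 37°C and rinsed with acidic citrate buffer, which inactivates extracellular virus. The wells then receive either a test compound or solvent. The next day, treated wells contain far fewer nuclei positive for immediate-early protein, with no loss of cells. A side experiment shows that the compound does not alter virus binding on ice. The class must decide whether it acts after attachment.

An infection count is the product of successive steps, so a treatment can change only those still unfinished when it arrives. Write the signal as I = N × f × g, where N is particles retained per cell, f is the fraction internalized, and g is the chance that an internalized particle produces detectable protein. This holds approximately when few cells are infected.

Trouble arises when an inhibitor is present during attachment and equal N is inferred from binding on ice. Cold counts may reflect tethering alone, so a loss of firm binding at 37°C gets credited to later steps.

Here, however, every well completed warm attachment and the citrate rinse before receiving compound. N and f are therefore the same in both groups and cancel:

I(treated) / I(solvent) = g(treated) / g(solvent)

The ordinary conclusion stands without another binding assay. Divide the treated fraction of positive nuclei by the solvent fraction, give its uncertainty across replicates, and report a post-attachment effect. The design does not identify which later step is affected.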